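Treatments that end life often leave signals readable, because detection depends on only a fraction of the specimen. Consider sequencing bacteria in milk, where host cells are broken and their DNA digested first. Ethanol preservation seems certain to expose bacterial DNA to digestion too. Yet enough can survive, for unknown reasons, and omitting the digestion lets host DNA swamp rare organisms.

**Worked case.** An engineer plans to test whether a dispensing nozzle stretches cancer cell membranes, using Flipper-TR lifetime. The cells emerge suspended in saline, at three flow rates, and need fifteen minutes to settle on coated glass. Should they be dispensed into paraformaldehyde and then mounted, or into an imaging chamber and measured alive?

The second route appeals only because it avoids a lethal step, and such caution can cost more information than the step itself. Paraformaldehyde is the counterpart of ethanol, and lipid packing of bacterial DNA. Here timing also matters, since living membranes may relax during settling and make a harsh nozzle appear gentle.

Cells fixed while stretched can keep an elevated Flipper-TR lifetime. This is known for compression and swelling, so nozzle stress needs testing. Take the first route, staining live cells with 1 µM probe for 40 minutes at 37 °C before dispensing. Fix at a final 4% for 15 minutes, alongside undispensed cells. Include identically fixed controls at about 274 and 137 mOsm, and interpret a null result only if the dilute sample, fixed while swollen, reads higher.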